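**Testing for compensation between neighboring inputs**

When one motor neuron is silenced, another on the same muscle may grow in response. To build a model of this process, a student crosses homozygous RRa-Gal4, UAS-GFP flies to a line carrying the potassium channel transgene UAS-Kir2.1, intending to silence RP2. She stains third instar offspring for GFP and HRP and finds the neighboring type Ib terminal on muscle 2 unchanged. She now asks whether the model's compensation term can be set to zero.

Only one parent supplied the driver. Third instars with a single RRa driver-GFP chromosome ordinarily show aCC on muscle 1, while detectable RP2 labeling on muscles 2, 9 and 10 requires two. The unchanged terminal may thus have had an active neighbor, and the term cannot yet be estimated.

The experiment needs larvae homozygous for the driver chromosome, D. If the channel transgene, U, lies on chromosome II, construct U/U; D/D with double balancers. If it lies on III, recombine it onto D in females and confirm all components. In either case, cross to D/D, select against balancers with larval markers, and use D/D controls. Establish that RP2 is labeled and electrically silenced before measuring its neighbor. Because aCC is targeted too, the manipulation is not specific to RP2.

This dosage pattern has not been seen uniformly across laboratories, and should be checked by scoring labeled terminals in both genotypes under local conditions. Nor are the original larvae a clean unsilenced control, since weak or early expression can occur without visible GFP at dissection.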